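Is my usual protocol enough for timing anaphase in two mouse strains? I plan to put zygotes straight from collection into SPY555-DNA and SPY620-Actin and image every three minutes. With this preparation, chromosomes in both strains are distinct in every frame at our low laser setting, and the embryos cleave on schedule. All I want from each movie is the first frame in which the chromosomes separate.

Yes, it is. The change you might hear suggested is dissolving the zona pellucida with acid Tyrode's before staining, which is said to make mouse zygotes much brighter with that pair of dyes. It is worth a try when weak signal limits what you can score. You can already see the chromosomes throughout, under light that the embryos tolerate, so more brightness would give you the same anaphase frame at the price of extra handling and acid. Leave the zona on, keep your exposures, and compare the strains.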